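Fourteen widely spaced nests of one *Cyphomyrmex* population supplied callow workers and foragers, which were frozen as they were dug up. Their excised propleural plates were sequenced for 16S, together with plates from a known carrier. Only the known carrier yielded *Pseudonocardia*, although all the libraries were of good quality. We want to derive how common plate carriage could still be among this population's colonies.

Reads can come from native cuticular bacteria, from colonists gained in captivity, or from nearly identical gut residents in whole-ant extracts. Plates from ants frozen at excavation exclude the last two sources, so ordinary binomial reasoning describes natural carriage.

If a fraction p of colonies are carriers and detection is reliable, each tests negative with probability 1 − p. All n independent colonies do so with probability (1 − p)^n. Setting this to 0.05 gives the 95% upper bound, p = 1 − 0.05^(1/n), or about 19% for fourteen. Score this population's plates as absent, and report that bound.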